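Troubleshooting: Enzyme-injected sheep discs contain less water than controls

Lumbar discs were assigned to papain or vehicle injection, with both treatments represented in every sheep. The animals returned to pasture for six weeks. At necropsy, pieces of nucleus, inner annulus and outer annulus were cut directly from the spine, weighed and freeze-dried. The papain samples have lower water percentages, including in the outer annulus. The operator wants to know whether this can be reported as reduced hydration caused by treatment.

Yes, provided the confidence intervals support it.

This pattern needs extra care when isolated discs have been cultured with periods of free swelling. The outer annulus of controls can then take up medium, probably because the surrounding muscle and ligament are gone. Treated tissue that stays at its native water content looks dry by comparison, and uncultured discs from the same animals are needed to show which group moved. Findings vary between laboratories, so anyone culturing discs should check with a fresh-versus-vehicle pilot.

Here the discs spent all six weeks inside living sheep and went straight to the balance. The controls had no opportunity to swell in medium, so use the ordinary comparison.

Confirm that the samples dried to constant mass, and calculate water (%) = 100 × (wet − dry)/wet. Estimate papain minus vehicle for each region, accounting for sheep and adjusting the intervals for multiple comparisons. Wherever an interval lies wholly below zero, report that papain lowered hydration relative to vehicle. Assay glycosaminoglycan as well, since water content is a poor gauge of digestion.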